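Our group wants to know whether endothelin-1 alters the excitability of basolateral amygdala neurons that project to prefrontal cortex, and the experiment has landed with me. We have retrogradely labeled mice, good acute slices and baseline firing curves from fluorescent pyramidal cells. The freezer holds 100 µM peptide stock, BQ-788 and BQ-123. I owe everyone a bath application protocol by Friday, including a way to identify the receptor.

My instinct is to use 100 nM so that plenty reaches the deeper labeled cells. But the peptide will also reach vessels, which remain contractile after slicing. Even 1 nM can narrow them, disrupt the recording and eliminate action potentials, probably because the tissue moves. I could mistake that for powerful inhibition. The key decision is therefore how much I can apply without disturbing a vessel.

First, I will make three successive tenfold dilutions to reach 100 nM. For each 50 mL of bath solution, 25 µL gives 50 pM, 50 µL gives 100 pM and 100 µL gives 200 pM.

Next, each dose gets a fresh slice, with images of a large vessel near the labeled cells before and during exposure. Any narrowing or tissue shift sends me lower.

My working dose will be the highest one that spares the vessels and keeps series resistance within 15% of its starting value for 30 minutes. I anticipate roughly 200 pM, although that figure has little data behind it and needs confirming here. The interval from there to 1 nM is unmapped, and a modest effect is no excuse to push into constriction.

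I will then obtain firing frequency and threshold current from 500 ms pulses spanning 0 to 500 pA, with vehicle cells on the same schedule. Firing may fall, but sufficient current should still produce spikes.

Finally, I will repeat that dose with 2 nM BQ-788 for ETB or 1 nM BQ-123 for ETA. ETB is the likelier mediator. Each blocker also gets tested alone, since BQ-788 can raise firing independently.

If anyone proposes a nanomolar dose with extra controls, I will explain that vehicle causes no constriction and blockers also act on vessels. Both controls could look perfect while the silencing was an artifact.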